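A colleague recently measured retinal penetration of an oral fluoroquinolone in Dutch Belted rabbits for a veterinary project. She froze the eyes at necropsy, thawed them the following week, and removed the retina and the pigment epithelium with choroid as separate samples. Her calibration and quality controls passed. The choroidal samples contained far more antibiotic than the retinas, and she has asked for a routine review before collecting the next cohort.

Switch the next cohort to brief fixation before separating the layers. Sample aqueous and vitreous in situ, enucleate, and place each globe in 10% neutral buffered formalin at room temperature. Then remove the front of the eye, quarter the cup and ease the retina away, rejecting heavily pigmented pieces. Rat eyes need 90 minutes in 2 mL. Rabbit eyes will need more volume and a pilot to find when they are firm without being brittle.

The reason is that fluoroquinolones bind melanin, and thawed retina tends to come away with pigment attached. Where the neighbouring tissue is fifty times more concentrated, a 2% admixture roughly doubles the retinal figure. Assay controls cannot reveal this, so her existing values may be overestimates.

Formalin generally seems to cost little drug in pigmented rat eyes, but that evidence is narrow. She should fix one eye per pilot rabbit, process its partner fresh, and compare concentrations in the combined retina, pigment epithelium, choroid and sclera. Agreement supports overall retention, though it cannot rule out redistribution. Histological sections should confirm that the retinas are clean.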